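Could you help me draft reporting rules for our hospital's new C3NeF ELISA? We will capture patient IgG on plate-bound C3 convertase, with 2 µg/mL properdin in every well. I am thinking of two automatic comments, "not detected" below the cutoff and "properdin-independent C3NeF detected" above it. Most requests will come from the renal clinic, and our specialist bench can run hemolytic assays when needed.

Change the positive comment. Most sera that stabilize the convertase only with properdin blocked will exceed your cutoff, since that dose removes just some of their binding. Their antibodies might compete with properdin for its site, or they might be weak or scarce independent antibodies.

When a subtype is requested, have the bench mix the specimen 1:1 with normal serum and perform the two-step rabbit erythrocyte assay with and without Salp20, using 6.25 µg/mL of undiluted serum. Never accept the untreated run alone, which misses inhibited specimens. Compare with the corresponding normal pool at 30 and 40 minutes untreated, and at 50 and 60 minutes with Salp20. Derive separate limits from healthy donors, omitting outliers and adding three standard deviations to the mean.

Report "independent" when both runs are positive, "inhibited" when only the Salp20 run is, and "dependent" when only the untreated run is. Attach any properdin titration as supporting information.

For the ELISA alone, program "convertase binding not detected under these conditions" and "convertase binding detected, subtype undetermined".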